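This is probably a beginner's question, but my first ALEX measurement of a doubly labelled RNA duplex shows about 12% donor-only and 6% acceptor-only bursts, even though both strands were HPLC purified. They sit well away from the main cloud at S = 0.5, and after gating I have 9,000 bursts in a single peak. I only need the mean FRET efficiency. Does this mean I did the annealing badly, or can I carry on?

Carry on. Having 12% donor-only and 6% acceptor-only bursts is normal for a good sample, and doesn't suggest poor annealing. Even HPLC-purified strands carry some inactive dye, and bleaching, blinking or a slight excess of one strand adds to these populations. ALEX is designed to separate them out, and 9,000 bursts in one peak is plenty.

To get a reliable mean:

1. Subtract the background, then use the donor-only population to determine leakage and the acceptor-only population to determine direct excitation.

2. Apply a gamma correction if you need an absolute efficiency. One peak isn't enough for the usual E versus S calibration, so use a value measured for these dyes on your setup, or add a second duplex with a different dye spacing. Otherwise, report a proximity ratio.

3. Gate at roughly S = 0.3 to 0.7 and fit a single Gaussian. Narrow the gate and check that the centre stays within about 0.01. If it moves more, a dual-channel burst search will help remove bursts affected by bleaching or blinking.

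With this many bursts, the correction factors will limit your accuracy more than counting statistics, so the tiny fitting error will understate the real uncertainty. Keep the same annealing protocol for your next sample.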